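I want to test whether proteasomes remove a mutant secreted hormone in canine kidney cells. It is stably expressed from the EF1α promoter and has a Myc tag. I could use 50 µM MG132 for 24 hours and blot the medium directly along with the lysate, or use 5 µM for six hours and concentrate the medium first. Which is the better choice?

**Best answer:** Both designs ask inhibited cells to go on producing the thing you measure. The more widely a treatment disrupts them, the more chance it has to change that production, and the readout then mixes two effects. Senescence staining shows how this can go wrong. Cells given a lysosome inhibitor can lose the stain while otherwise remaining senescent in appearance, probably because the stain depends on a lysosomal enzyme.

Your band depends on hormone mRNA in much the same way. If a harsh day of treatment depletes it, you could see less hormone even with degradation blocked, and wrongly exclude the proteasome.

Take the six-hour option. A constitutive promoter doesn't guarantee constant mRNA under MG132. With CMV in chicken hepatoma cells, long exposure at a high dose can lower the transcript and cut both intracellular and secreted protein severalfold. That effect is unexplained and may not carry over to your system, and milder dosing isn't a proven cure. So harvest RNA from matched drug and vehicle wells, and confirm that polyubiquitin rises while viability and hormone mRNA hold steady. If transcript and protein drop together, measure turnover by a short chase.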